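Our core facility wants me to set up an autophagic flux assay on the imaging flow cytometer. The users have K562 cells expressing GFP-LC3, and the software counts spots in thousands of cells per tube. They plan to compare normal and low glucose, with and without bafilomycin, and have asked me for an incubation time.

Maximizing the spot count could mislead us, because the software also counts drug-induced spots unrelated to autophagy. More cells will not remove that bias. I will pilot several times in both media, including a matched autophagy-null line with the same reporter, and calculate drug minus vehicle means. The shortest acceptable incubation impairs lysosomes and reproducibly raises parental counts. The ceiling is where the null starts responding. I will choose between them, even with incomplete inhibition, and confirm that any null response there is too small to matter. If there is no gap, I will change the dose or drug.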